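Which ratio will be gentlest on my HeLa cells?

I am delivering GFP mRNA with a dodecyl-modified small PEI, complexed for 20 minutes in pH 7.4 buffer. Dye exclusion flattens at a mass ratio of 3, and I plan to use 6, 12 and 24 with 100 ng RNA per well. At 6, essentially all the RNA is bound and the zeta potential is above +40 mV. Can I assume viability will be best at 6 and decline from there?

You need diameters before you can rank them. With greasy polycations, a ratio that binds everything can still clump, even at that charge. The clumps probably sink onto the cells and overdose them, so 6 could give you both the greenest wells and the most death.

Run dynamic light scattering on all three after your usual 20 minutes, preferably in medium too. If 6 is around a micron and 12 is a few hundred nanometers, 12 may well be gentler despite containing twice the polymer.

To test the cause, make 6 again at about pH 5.4 with identical amounts of polymer and RNA. Run viability alongside buffer-only and polymer-only controls. If the particles shrink and the cells recover, aggregation is the likely culprit, although pH can alter other things too.

For routine work, pick a dispersed, tolerated ratio that does your actual job. Try more polymer first, since acidic mixing can cost activity. This pattern has little testing across carriers, and if all three are small, your original ranking may hold.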